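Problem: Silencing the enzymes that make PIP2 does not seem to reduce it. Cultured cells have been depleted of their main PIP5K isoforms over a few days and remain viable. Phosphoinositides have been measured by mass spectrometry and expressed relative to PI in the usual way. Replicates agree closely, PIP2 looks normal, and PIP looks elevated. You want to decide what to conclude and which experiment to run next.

Possible cause: PI has declined. Every ratio is then multiplied by one over the fraction of PI remaining, so a 20% decline cancels an equal PIP2 loss and adds an apparent 25% to PIP. This can follow combined PIP5Kα/γ knockdown, but its frequency is not established.

Check: Compare PI, corrected only by its internal standard, across identically seeded treated and control cultures. Use counts or protein to assess input. Trust the ratios only when the confidence interval rules out a PI change that matters to your conclusion.

Remedy: If PI moved, express each lipid against its standard and an independent input measure. Such measures are often noisy. Calculate their coefficient of variation (CV) in controls, and allow roughly 16 × (CV/d)² replicates per group to detect a fractional change d. Record an unresolved result as undetermined.

Next experiment: Titrate a pan-PIP5K inhibitor in cells for about 30 minutes, recheck PI, and confirm with a second compound. Investigate compensation only after showing that the amount of PIP2 is maintained.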